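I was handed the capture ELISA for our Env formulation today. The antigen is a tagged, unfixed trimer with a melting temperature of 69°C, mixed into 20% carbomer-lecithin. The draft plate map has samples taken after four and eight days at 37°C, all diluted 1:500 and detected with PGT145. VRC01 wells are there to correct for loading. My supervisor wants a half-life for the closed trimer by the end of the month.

I could easily get a blank plate from this map. Carbomer-lecithin can abolish detectable binding within three days at body temperature, however reassuring the melting point. Half remaining after a week is what I would expect from saponin complexes. VRC01 cannot correct for loading either, because the CD4-binding site disappears along with the apex.

I will therefore collect at 0, 2, 6, 12, 24, 48 and 72 hours. Later samples get the lowest practical dilution, with adjuvant-only wells to show background. For each antibody I will take 100 × timed response / untreated starting response, using linear-range readings, and find where it crosses 50%. An open-form antibody gets its own wells, reported directly. I also need native gels, because those wells can stay negative while the trimer disappears.

My expectation rests on interferometry and gels with a few trimers, and ELISA may have a different detection limit, so this first run is a pilot. I will include glutaraldehyde-fixed trimer. If it keeps binding in the same adjuvant, simple assay interference becomes unlikely.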